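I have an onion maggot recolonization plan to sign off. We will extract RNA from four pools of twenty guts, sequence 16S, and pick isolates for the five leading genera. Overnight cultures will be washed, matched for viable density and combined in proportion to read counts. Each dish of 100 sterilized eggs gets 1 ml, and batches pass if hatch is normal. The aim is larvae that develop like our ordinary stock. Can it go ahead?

Following the numbers through, I see that they start as tallies of molecules and finish as tallies of bacteria, with no conversion between. That assumes an equal yield from every cell. Where yields are unequal, high yielders are overcounted and everyone else is squeezed, and careful pipetting just reproduces the distortion.

Ribosome numbers are far from equal across taxa and growth states. Our first-ranked genus could take up most of the inoculum, while other major residents dwindle or miss the list. I can't rely on the larvae to correct this, since inoculated proportions can persist.

The cost can be severe. Strains that support this insect when mixed from a DNA survey can, when mixed from an RNA survey, leave it worse off than having no bacteria. Hatch can stay normal throughout, so our batch test could miss it. Support for this comes from one colony and results elsewhere are uneven, so I'll validate the revision too.

I'm sending the plan back with two changes. First, we survey total DNA, extracted with a bead-beating soil kit, and set each share as that genus's mean abundance over the sum for those chosen. Second, we judge batches by larval survival and weight in replicate dishes, against natural-community and germ-free controls. If they do poorly, we try less of the dominant strain first.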